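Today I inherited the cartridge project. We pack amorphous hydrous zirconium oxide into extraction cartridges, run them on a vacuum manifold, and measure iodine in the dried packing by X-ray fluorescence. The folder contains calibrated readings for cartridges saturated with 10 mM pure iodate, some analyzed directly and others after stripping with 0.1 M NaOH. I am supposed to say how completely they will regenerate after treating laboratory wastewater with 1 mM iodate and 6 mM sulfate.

A quick answer from this folder would overstate the iodine left in a working cartridge. Reading the solid directly confirms a residue, but only for the loading that produced it. Strong iodate without competitors leaves a resistant portion, while weaker iodate with sulfate usually leaves very little. I can carry over neither the percentage nor the amount per gram. The latter might rival everything a cartridge captures from wastewater.

I need matched fresh cartridges, fed wastewater at its normal pH until outlet iodate holds at the inlet level. I will rinse them briefly, keep some as loaded references, and strip the others with 0.1 M NaOH until nothing more emerges. Using iodine per gram of dry packing, recovery is 1 − (stripped content/loaded content). I expect lower loaded readings and stripped readings near the blank, so I must check the detection limit.

First use may leave more behind. I will therefore take extra pairs through several cycles, rinsing after each strip and passing 0.1 M HCl until inlet and outlet pH agree.

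Sulfate may compete for the irreversible sites, but dilution could also explain the difference. To tell, I would run both iodate concentrations with and without sulfate.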